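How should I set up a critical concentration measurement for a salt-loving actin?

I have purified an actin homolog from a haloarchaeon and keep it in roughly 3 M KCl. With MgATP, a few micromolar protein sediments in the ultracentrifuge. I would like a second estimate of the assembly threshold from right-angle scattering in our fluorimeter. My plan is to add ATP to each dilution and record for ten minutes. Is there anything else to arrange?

A haloarchaeal actin can pellet yet scatter undetectably, so your traces could stay flat despite assembly. Test your highest concentration with and without about 17.6% PEG 8000, which probably bundles filaments into stronger scatterers. Include ADP and protein-free controls, and watch for salt crystals. If only PEG gives an ATP-dependent signal, use it throughout and read after three hours at 37 °C. The breakpoint of blank-subtracted intensity against concentration is your apparent critical concentration. This recipe rests on one protein, and crowding can shift the threshold, so compare with PEG-free pelleting.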